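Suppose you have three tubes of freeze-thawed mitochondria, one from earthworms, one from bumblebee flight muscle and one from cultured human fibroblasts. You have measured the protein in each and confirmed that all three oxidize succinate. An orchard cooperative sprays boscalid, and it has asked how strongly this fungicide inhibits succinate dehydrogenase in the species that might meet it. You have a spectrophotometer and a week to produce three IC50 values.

Boscalid binds at the quinone site. The decylubiquinone in the usual dye assay would compete with it and make it look weaker, perhaps unequally across your species. So add no quinone, and let the membranes use their own. Dilute all three preparations to similar uninhibited succinate dehydrogenase activity, because equal protein won't guarantee that. Supply succinate, cyanide, rotenone and oxidized cytochrome c, and titrate boscalid against the absorbance rise at 550 nm. Then repeat with glycerol-3-phosphate, which bypasses your enzyme but shares the native quinone and complex III. A much higher IC50 there points to succinate dehydrogenase.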